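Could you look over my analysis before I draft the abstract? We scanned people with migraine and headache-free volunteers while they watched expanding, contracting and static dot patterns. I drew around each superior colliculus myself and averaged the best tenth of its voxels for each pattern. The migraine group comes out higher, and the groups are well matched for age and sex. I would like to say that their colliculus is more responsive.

First see whether the increase survives a different outline. Your average rests on a handful of voxels, and the boundary can shift one group more than the other despite matching. Redraw blind to diagnosis and add a common template mask. In both, select the top 10% per pattern and, separately, one fixed set from an all-patterns F-test. Swap only the mask, since it may matter most, and compare group differences and confidence intervals. Test whether drawn-minus-template amplitudes differ between groups. Evidence here is thin, and neither mask is known to be better. If the increase fades, call it method-dependent.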